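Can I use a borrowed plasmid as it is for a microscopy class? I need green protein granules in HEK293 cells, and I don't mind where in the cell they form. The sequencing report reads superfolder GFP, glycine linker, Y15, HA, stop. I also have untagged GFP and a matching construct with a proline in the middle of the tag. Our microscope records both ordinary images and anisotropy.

Most people would simply transfect and look for puncta, and that is right here. Recloning becomes worthwhile when Y15 forms the very end of the protein, where it can assemble weakly. Yours is followed by HA, which lets this cargo assemble about as well as N-terminal tagging does. Strictly monomeric cargo can also hide clusters in a diffuse glow, but superfolder GFP forms puncta, probably helped by weak dimerization.

Transfect all three plasmids and compare similarly bright cells. Expect mostly nuclear granules and roughly halved anisotropy with the intact tag.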